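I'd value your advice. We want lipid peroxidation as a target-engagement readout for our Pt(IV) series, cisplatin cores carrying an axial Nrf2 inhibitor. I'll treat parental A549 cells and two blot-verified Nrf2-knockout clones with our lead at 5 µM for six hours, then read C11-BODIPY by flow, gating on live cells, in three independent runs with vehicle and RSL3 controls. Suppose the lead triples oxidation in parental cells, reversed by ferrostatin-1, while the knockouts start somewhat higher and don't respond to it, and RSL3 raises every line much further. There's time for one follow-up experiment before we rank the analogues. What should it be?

Your proposed result would already answer several objections. The knockouts might have been at the assay's ceiling, but RSL3 drives them much higher. A Pt(IV) complex might oxidise the probe directly, but that should happen in the knockouts too, and ferrostatin-1 reversal supports a radical chain in lipids. A clonal quirk is unlikely with two verified clones agreeing. I wouldn't spend your remaining experiment on any of those.

The step that deserves attention is concluding that no response in the knockout means the drug acts through Nrf2. That logic works when both genotypes receive the same active compound. Yours is a prodrug that must be reduced to release cisplatin and the inhibitor. A549 cells lack functional KEAP1, and their constitutive Nrf2 activity sustains high glutathione and NADPH production. Deleting Nrf2 could therefore remove both the target and some of the capacity to activate your lead, though labs have reported conflicting results on whether activation really suffers.

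That leaves a competing explanation for the whole pattern. Parental cells reduce the complex quickly, and the released platinum, or an off-target action of the ligand, causes peroxidation. The knockouts release too little within six hours to respond. RSL3 needs no reductive activation, so it cannot expose this difference. Other reductants may well suffice in the knockouts, but if they don't, you could end up ranking analogues by ease of reduction while calling it target engagement.

I would use the follow-up to bypass activation. Treat parental cells and both clones with the free inhibitor, cisplatin and the two together, alongside the lead and your usual controls, in the same six-hour assay. Use a short concentration range, since the separate components may enter cells less readily than the conjugate.

If the inhibitor, alone or with cisplatin, raises oxidation only in parental cells while cisplatin alone does little, I'd be comfortable ranking with this readout. If the components oxidise the knockouts where the lead did not, or cisplatin alone reproduces the rise, it should not be treated as Nrf2 engagement.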